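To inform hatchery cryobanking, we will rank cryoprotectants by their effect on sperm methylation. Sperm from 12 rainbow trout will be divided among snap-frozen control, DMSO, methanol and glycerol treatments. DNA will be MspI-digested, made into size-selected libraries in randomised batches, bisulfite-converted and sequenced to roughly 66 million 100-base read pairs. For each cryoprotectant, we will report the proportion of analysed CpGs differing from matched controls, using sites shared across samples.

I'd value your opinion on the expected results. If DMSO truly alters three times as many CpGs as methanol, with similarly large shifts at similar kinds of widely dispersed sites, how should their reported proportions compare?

Imagining that the comparison came out wrong despite good libraries and conversion, I'd first look at what was never sequenced. MspI digestion and size selection sample a small, CpG-rich part of the genome. If methanol acted mainly inside that fraction and DMSO outside it, the ranking could mislead without any control failing. But erasing a threefold difference would require methanol's altered sites to be captured three times as readily. Here both affect similar kinds of widely dispersed sites, so any enrichment should apply about equally and cancel in the ratio.

Next I'd ask whether changes were easier to detect in one treatment. Finite coverage will certainly hide some, but the shifts are similar in size, the same males supply every treatment and the same sites are analysed. With randomised batches and this depth of sequencing, I expect about the same fraction of true changes to be found for each.

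That leaves a background of false calls, which would pull the ratio towards one. If false calls in each comparison were as numerous as methanol's true detections, threefold would become twofold. That could matter if only a handful of sites really changed, but with a paired analysis and ordinary false discovery control, false calls should be a small share of any substantial list. Such control can also slightly favour the treatment with more true changes, which would widen the gap without altering the order. Nothing given suggests that either effect would dominate.

I therefore expect DMSO's reported proportion to be roughly three times methanol's, correctly ranking methanol as the less disruptive of the two. Both percentages may be small, and they describe detectable changes among analysed CpGs, so they needn't equal the genome-wide percentages. Their ratio should nevertheless hold approximately, and I'd proceed as planned.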